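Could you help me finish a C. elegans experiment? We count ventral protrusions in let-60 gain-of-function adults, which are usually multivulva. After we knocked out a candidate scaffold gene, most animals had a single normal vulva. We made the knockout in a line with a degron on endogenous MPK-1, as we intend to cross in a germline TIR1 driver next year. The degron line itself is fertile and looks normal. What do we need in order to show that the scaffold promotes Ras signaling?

Begin by treating the mpk-1 knock-in as a third mutation. MPK-1 acts downstream of Ras, and a degron can sharply reduce a protein before TIR1 is ever introduced. What remains might support a normal vulva yet be too little for ectopic induction. That would mimic your rescue, and keeping the tag in all lines would not remove its influence.

1. Obtain let-60 animals with the tag alone, and let-60 scaffold knockouts with native mpk-1. These tell you the most.
2. Extend the panel to wild type, both single mutants and the double, each tagged and untagged. Score independent populations at one temperature.
3. Compare MPK-1 abundance in synchronized tagged and untagged larvae around vulval induction. Use an antibody recognizing total MPK-1, since anti-degron cannot see the native protein. Whole-worm blots may miss a change confined to vulval cells.
4. For each mpk-1 allele, subtract the non-multivulva fraction of let-60 animals from that of the double mutant.

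Credit the scaffold if suppression holds with native mpk-1. Name the knock-in as a suppressor if it rescues by itself, and describe a combined effect if both are required.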